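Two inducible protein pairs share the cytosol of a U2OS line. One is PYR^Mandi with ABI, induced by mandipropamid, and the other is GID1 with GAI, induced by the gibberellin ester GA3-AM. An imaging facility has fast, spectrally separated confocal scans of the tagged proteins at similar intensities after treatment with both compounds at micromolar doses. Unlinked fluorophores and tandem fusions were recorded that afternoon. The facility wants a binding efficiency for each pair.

Start by asking which ligand could have produced each complex. When PYR^Mandi is combined with the ABA system, micromolar ABA-AM can weakly activate it, because it descends from an ABA receptor. That combination calls for titrating ABA-AM downward. Here the second receptor is GID1, and the gibberellin and mandipropamid systems are orthogonal. Each complex can be assigned to its own inducer at the existing doses.

Molecules crossing the focus produce intensity fluctuations. Ideally, with Ni and Nj molecules of each color in the focal volume, the autocorrelation amplitudes are Gi = 1/Ni and Gj = 1/Nj. Only the Nij complexes produce shared fluctuations, so the cross-correlation amplitude is Gij = Nij/(NiNj).

It follows that Gij/Gi = Nij/Nj and Gij/Gj = Nij/Ni. The bound fraction of the scarcer partner is therefore Q = max(Gij/Gi, Gij/Gj).

Obtain the amplitudes from diffusion fits, assigning zero if noise prevents a meaningful cross-correlation fit. Unlinked fluorophores set the floor, while tandem fusions set the attainable ceiling. Report (Q − Qunlinked)/(Qtandem − Qunlinked) for each pair.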